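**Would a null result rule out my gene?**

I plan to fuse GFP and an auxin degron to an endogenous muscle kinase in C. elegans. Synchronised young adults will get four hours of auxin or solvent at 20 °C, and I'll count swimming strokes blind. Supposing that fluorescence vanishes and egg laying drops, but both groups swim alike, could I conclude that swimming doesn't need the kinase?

**Best answer**

Both your groups carry a modified molecule in place of the native one. Attachments can disturb a molecule's contacts, and comparing two labelled samples conceals whatever they both lose. In proteomics, mass-tagged phosphopeptides can slip through enrichment tips while the ratios between pooled samples look perfect.

Your solvent worms might likewise have lost kinase activity already. If swimming demands more of it than egg laying does, you'd dismiss a real requirement. That's only a suspicion in worms, drawn from one parasite kinase, where bulk is the probable culprit.

So you couldn't conclude that yet. A fluorescent degron can erase one induced difference while depletion works and other phenotypes respond. Build the allele with just a linker, minimal degron and HA epitope, identify it by PCR, and confirm depletion by blot. Then assay it beside the untagged parent, with and without auxin, in three biological replicates. A null result becomes informative when all four groups swim alike.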